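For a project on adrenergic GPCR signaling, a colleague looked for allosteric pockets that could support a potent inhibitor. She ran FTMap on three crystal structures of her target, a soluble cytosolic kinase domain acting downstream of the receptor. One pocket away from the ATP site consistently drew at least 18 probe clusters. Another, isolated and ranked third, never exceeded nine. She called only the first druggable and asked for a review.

FTMap counts arise from docking small probes over a protein, clustering their favorable poses and tallying the clusters that coincide. Inside a GPCR's helical bundle, real allosteric pockets often score below the usual 16, probably partly through competition from orthosteric and lipid sites, so rank is the better guide there. Her target, however, is a soluble kinase domain, the kind of protein for which that threshold was established. Her reading stands. She should take the pocket exceeding 16 into binding experiments and give the isolated one low priority, despite its third place.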